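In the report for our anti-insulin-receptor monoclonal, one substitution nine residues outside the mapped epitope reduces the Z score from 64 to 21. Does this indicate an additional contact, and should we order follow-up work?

Probably not, and I wouldn't order follow-up work on this result alone. A single substitution that far from the epitope more often changes how the peptide is made or presented, which in barcoded peptide assays can move Z substantially in either direction. A Z score of 21 still indicates clear binding, and a threefold fall in Z does not mean a threefold loss of affinity.

First check which residue was introduced. If this is PepSeq, cysteine is a prime suspect because a lone cysteine tends to lower enrichment wherever it is placed, possibly through disulfide formation. Proline or a strongly hydrophobic residue can alter conformation or accessibility in a particular peptide, but less predictably. If the same residue lowers the signal at other flanking positions, the effect is general. Next, check that variant's replicates and input counts, since a poorly represented peptide can give an unreliable score. Finally, look at other substitutions at that position and any truncations that remove it. If those bind normally, an important contact is very unlikely, and you can keep the mapped epitope and note the outlier.

Follow-up becomes worthwhile if several chemically different substitutions there reduce binding beyond the spread of other flanking variants, not counting cysteine, if deleting the region also does, or if the position matters for a decision such as species cross-reactivity. In that case, order the parent, the variant, an alanine version and the core alone as purified peptides, and compare them by competition ELISA. A reproducible shift would show that the position contributes to binding, although proving direct contact would take structural evidence.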